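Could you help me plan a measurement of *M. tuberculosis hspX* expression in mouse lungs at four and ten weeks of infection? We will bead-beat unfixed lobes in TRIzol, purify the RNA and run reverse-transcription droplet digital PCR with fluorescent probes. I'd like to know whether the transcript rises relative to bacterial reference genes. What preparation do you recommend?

Your standard extraction is the right preparation. Extra envelope treatment matters when HCR-FISH probes must label bacilli inside fixed, paraffin-embedded lung, where heat retrieval by itself leaves some undetected. Even there, reports vary by lab, and you would check the benefit with a known expressed transcript.

Your probes will meet cDNA made from purified RNA. By then there is no envelope to cross, and unfixed tissue has no fixation crosslinks to undo.

1. Stabilize the lobes promptly and bead-beat them consistently under your approved containment procedure, cooling between bursts.
2. Purify the RNA, treat it with DNase and assess its integrity.
3. Reverse-transcribe with random or gene-specific primers, because oligo(dT) is unsuitable for bacterial messages.
4. Include no-template and no-reverse-transcriptase controls, and dilute the cDNA enough to leave plenty of negative droplets.
5. Divide the *hspX* concentration by the geometric mean of bacterial references that are stable across both times, treating each mouse as one replicate.

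Go ahead with bead-beating and leave the envelope enzymes off your order.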